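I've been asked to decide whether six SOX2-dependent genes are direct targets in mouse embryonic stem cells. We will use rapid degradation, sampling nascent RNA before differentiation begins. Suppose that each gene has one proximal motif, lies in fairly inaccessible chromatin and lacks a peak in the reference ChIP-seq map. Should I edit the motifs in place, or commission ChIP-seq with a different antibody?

A change in cell identity would be the usual concern, but we sample before that happens.

What bothers me is checking a negative with a close relative of the original test, since relatives tend to have the same weaknesses. Certain mutant ion channels respond poorly to both calcium and its chemical cousin strontium, yet open with dissimilar cadmium.

A second antibody would be my strontium, still needing fixed, retrievable chromatin. The SOX2 sites that conventional ChIP misses lie mainly in closed regions like mine. The reason is unsettled and their function largely untested, so I can't assume that these genes are direct. Still, I could wrongly discard all six.

I'll edit. First I'll search other strong ChIP datasets, which may recover some sites, while leaving genes that stay peakless marked "possibly direct, binding unconfirmed". Then I'll disrupt each motif and compare edited and unedited cells, with and without SOX2. If the site mediates regulation, its loss should lower expression and blunt the response to degradation, with no crosslinking or antibody involved.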